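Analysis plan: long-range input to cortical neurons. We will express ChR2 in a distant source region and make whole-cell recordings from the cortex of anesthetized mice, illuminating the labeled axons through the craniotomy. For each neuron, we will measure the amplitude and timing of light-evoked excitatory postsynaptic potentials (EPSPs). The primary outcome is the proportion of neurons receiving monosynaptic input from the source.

Calibration cells will count as connected if EPSPs evoked at about 20 mW survive 1 mM topical tetrodotoxin (TTX), once injected current no longer elicits spikes. We will omit 4-aminopyridine, the convulsant used to restore release in slices, because strongly illuminated direct inputs persist without it in vivo while indirect inputs disappear. From roughly 15 cells, we will select the pre-drug onset latency that best separates these groups, probably near 5 ms. Remaining cells will be classified by that cutoff under identical illumination. Substantial overlap will require continued TTX testing.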